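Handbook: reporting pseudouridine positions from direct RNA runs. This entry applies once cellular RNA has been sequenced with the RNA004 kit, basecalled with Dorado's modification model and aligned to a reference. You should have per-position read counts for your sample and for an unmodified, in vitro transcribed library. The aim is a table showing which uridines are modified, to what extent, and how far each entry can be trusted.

1. Leave U-to-C mismatch out of your pass criteria. It marked pseudouridine on RNA002, but on RNA004 a fully modified position may show only a few percent, so even a 10% requirement discards real sites.
2. Remove genomic variants and require 20 valid reads, meaning reference-matching reads classified as modified or canonical. Never add C calls, which may come from variants or misalignment.
3. Measure the false-positive rate for each site's centred reference 9-mer in the unmodified library, using identical model and thresholds. The pore model spans nine bases, so background depends on that context.
4. Calculate adjusted occupancy = modified/valid − false-positive rate. Keep values of at least 20% and rank by them. Calls explained by background are probably artefacts.
5. Flag thin coverage, low-complexity sequence and other candidates within five bases as uncertain.
6. Award high confidence only with independent evidence, such as chemical mapping in the same cell type, because replicates share systematic errors.
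7. Test important positions with matched modified and unmodified oligonucleotides. Experience differs between laboratories, and some contexts may still miscall strongly.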